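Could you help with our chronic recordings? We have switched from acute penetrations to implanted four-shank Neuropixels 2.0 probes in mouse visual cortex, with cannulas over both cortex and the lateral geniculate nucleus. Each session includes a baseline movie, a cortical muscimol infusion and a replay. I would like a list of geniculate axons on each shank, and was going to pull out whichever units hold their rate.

Judge each unit against the neurons beside it, looking for firing that persists where they have almost stopped. A geniculate axon may keep only a fifth of its baseline after cortical infusion, so your filter could return an almost empty list.

1. Calculate replay rate divided by baseline rate, shank by shank within each session. Skip regions that stayed active, since distant shanks may receive too little drug, and drop units whose shapes changed.

2. Restore clusters discarded only for being faint, broad or multipeaked, and score them too.

3. Build spike-triggered averages from raw data on all recorded sites. You want a quick spike trailed by a second peak longer than 1 ms, extending beyond roughly 100 µm of shank. Use distance because site spacing differs between probe versions.

4. Shortlist units with both that shape and surviving activity. In a final session, follow muscimol with geniculate tetrodotoxin (100 nL, 100 µM), which should extinguish true axons.

Other groups' experience is mixed, so check how far your confirmed axons actually slowed. Shanks crossing layer 4 may also catch fewer than a probe running along it.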